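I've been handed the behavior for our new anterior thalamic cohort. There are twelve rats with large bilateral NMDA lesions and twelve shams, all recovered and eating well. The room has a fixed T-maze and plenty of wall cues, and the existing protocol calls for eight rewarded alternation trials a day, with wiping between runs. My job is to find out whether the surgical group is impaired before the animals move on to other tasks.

Is there any reason the fixed maze would miss the effect? That worry arises with partial manipulations, such as chemogenetic inhibition, where a mildly affected rat may keep its score up using the look or feel of the arms. For such a cohort I would pretrain a version with the maze rotated between sample and choice, because wiping only deals with smell.

These animals have large permanent lesions, though. Such damage usually impairs ordinary alternation even with every arm cue available, and I only need to detect an impairment. Rebuilding the apparatus and adding training is unnecessary for that, so I'll use the existing protocol.

Each trial will have a forced sample, a short delay, and a free choice rewarded on the opposite side. I'll balance left and right samples, handle the groups identically, and score blind to surgery. Then I'll compare accuracy across sessions, check running times for signs of motor or motivational trouble, and confirm the lesions histologically at the end. My report will address whether alternation is impaired, without claiming which cues the rats used.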